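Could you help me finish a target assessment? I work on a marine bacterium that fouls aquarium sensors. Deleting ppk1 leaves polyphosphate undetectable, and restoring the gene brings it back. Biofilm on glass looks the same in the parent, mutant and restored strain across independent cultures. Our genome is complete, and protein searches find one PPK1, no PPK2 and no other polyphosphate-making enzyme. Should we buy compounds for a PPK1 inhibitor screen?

Data like yours arise when an enzyme makes a product that the cell does not need for the behavior measured. They can also arise when the deleted enzyme makes most of the product and a quieter relative governs the behavior. Acinetobacter baumannii illustrates the second case, since its PPK1B sustains bulk polyphosphate while its PPK1A matters for biofilm. That pattern has not held in every lab or species, so each strain's gene content needs checking.

Your searches settle this. The complete genome has one enzyme for the reaction, and you removed it, so the ordinary interpretation applies.

1. Confirm from your records that the strains shared passage history and colony type and grew similarly.
2. Calculate the mutant-to-parent biofilm difference and its confidence interval, using independent cultures as replicates.
3. If the interval excludes a reduction large enough to be useful, report that PPK1 is dispensable for biofilm on glass under your conditions.

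In that case, skip the compound purchase and put the money toward another target. You need no further mutants.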